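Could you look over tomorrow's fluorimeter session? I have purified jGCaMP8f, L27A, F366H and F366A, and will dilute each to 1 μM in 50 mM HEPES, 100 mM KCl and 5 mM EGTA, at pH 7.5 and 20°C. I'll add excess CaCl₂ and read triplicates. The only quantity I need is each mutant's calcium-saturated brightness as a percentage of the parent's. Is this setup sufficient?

Yes, it is. The buffer would need magnesium if you were shortlisting these sensors by dynamic range for cellular imaging, because magnesium raises the parent's calcium-free signal and costs it far more range than F366H or F366A. You are comparing only saturated brightness, which magnesium does not change in these four proteins.

Hold pH steady as you add calcium, confirm that the signal has plateaued, and use identical instrument settings. Subtract the blank, divide each mutant's mean by the parent's, and multiply by 100. Go ahead with your existing buffer.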